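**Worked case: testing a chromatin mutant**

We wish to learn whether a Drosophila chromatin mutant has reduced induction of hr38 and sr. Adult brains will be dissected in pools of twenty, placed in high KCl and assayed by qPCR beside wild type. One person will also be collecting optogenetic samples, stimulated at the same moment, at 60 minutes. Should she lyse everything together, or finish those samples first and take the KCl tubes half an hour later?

Lysing everything together lets one treatment dictate when another is read. If the second acts more slowly, it is caught partway and its eventual strength is underestimated. Tumor vaccine screens in mice face this risk, since T cells recognizing a self-antigen can keep accumulating for weeks after the response to the viral carrier has crested.

Here light sets the pace, and KCl happens to be the slower stimulus, although it depolarizes neurons promptly. The delay remains unexplained. At 60 minutes, even wild type gives only about 2.5-fold induction of hr38 and 1.5-fold of sr. A partial defect could vanish in replicate scatter, and the mutant would be wrongly passed as normal.

The staggered schedule is better, because KCl-treated brains should be harvested at about 90 minutes. Keep both genotypes in 85–90 mM KCl for the whole period, with NaCl reduced equally to preserve osmolarity, and lyse them immediately afterward. For each genotype, collect freshly dissected brains and a 90-minute saline control. Reserve the 60-minute harvest for the optogenetic samples.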